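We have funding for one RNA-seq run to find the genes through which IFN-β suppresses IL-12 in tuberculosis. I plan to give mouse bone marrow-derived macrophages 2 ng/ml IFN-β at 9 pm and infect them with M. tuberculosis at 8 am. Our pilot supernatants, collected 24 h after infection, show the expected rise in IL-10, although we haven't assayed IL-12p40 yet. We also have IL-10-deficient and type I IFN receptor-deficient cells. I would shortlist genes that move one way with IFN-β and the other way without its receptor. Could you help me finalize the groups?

First establish that your treatment suppresses IL-12p40, because an 11 h lead will probably raise it. IFN-β given near infection lowers p40 and TNF-α, whereas 8–12 h of pretreatment enhances them. IL-10 rises either way, so your pilot cannot tell you which response you would be sequencing.

1. Add IFN-β 12, 8, 4, 2 and 0 h before infection, with matched untreated wells. Infect everything together and harvest 24 h later. Keep any washout consistent so that early exposure is not confounded with continued exposure.
2. Measure p40, TNF-α, IL-10 and IL-1β. At each lead, divide the treated concentration by that of untreated infected wells. Use independent experiments to estimate the ratios and where p40 crosses one.
3. Confirm that simultaneous addition suppresses p40 in the same experiment before accepting a reversal. Expect to lose roughly two thirds. IL-1β suppression should merely fade with a long lead.
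4. Repeat each schedule in IL-10-deficient cells. Compare proportional changes, since their baseline is higher. Much of the suppression should disappear.
5. Sequence infected cells with and without IFN-β on the schedule that reliably suppresses, probably 0 h. If you can afford a pretreated group, analyze it separately. It may reflect priming, but that mechanism is unproven.
6. Drop the requirement that genes move oppositely in receptor-deficient cells. Without added IFN-γ, these cells make less p40, TNF-α and IL-10 and secrete more IL-1β. Deletion and simultaneous addition can thus both lower p40, and your filter could discard the genes you want.

Describe your hits as candidate regulators of p40, since bioactive IL-12p70 can remain very low even when p40 rises. The evidence for reversal is limited to one dose and strain in cultured mouse cells, so let your own timing series decide which samples you sequence.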